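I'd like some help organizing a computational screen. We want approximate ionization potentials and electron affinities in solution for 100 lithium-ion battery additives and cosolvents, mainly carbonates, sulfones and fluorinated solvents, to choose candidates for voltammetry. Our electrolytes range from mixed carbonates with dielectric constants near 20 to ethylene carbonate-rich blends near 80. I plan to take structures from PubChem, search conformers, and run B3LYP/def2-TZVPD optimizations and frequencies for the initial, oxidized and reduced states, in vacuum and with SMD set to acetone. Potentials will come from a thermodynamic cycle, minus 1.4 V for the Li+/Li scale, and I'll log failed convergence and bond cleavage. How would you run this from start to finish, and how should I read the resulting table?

Acetone's dielectric constant is about 20, while your blends reach 80. However, continuum solvation scales roughly as 1 − 1/ε, which only moves from 0.95 to 0.99. For roughly 2–2.5 eV of ionic solvation, that is about 0.1 V, mostly shared across molecules and below typical DFT errors of a few tenths of a volt. Acetone is adequate throughout.

Clean the PubChem structures, search conformers, and trial a few familiar solvents. Then optimize all three charge states in both phases, checking for imaginary frequencies, spin contamination and changed connectivity. Combine gas-phase free energies with solvation terms. With energies in eV, the oxidation potential is G(cation) − G(neutral) − 1.4, and the reduction potential is G(neutral) − G(anion) − 1.4.

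Read the table as a ranking, treating gaps below roughly 0.2–0.3 V as ties. High oxidation potentials suggest resistance to oxidation, while high reduction potentials identify additives likely to react first at the anode. Retry convergence failures, list bond cleavages separately as decomposition reactions, and send the best candidates to voltammetry.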